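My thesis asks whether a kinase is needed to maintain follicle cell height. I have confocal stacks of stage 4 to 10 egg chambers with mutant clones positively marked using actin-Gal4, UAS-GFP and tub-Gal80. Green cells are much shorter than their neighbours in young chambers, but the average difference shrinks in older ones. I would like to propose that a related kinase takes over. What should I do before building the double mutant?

Establish that the older green cells are really mutant. With this driver, Gal80 repression can fail from stage 6 onward, probably because Gal4 becomes too strong. If a fraction f of green cells are non-mutant, you measure roughly (1 − f) times the true height difference, which could explain your apparent recovery.

Keep stages 4 and 5 as your result, and label the remaining genotypes uncertain. The leak has only been described informally, so image matched females without FLP under the same conditions. At each stage, take their green fraction L and your experimental green fraction G. The mutant fraction is about m = (G − L)/(1 − L), giving f = 1 − m/G. This assumes equal leakage and that every mutant is green.

Next, remeasure late clones identified by absence of ubiquitin-driven nuclear GFP. Rough handling also removes GFP, so dissect gently with needles and delay pipetting until after fixation. Find twin spots, reject patches with condensed DNA and diffuse nuclear signal, and process ovaries incapable of forming clones alongside.

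Build the double mutant if the recovery persists in those clones.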